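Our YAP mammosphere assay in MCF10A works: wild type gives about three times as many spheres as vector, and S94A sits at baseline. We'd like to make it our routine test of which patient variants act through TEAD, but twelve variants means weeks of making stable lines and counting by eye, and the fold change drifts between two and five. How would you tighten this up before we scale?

Before scaling, change how you test TEAD dependence. S94A can also weaken YAP's association with SRF, which may drive spheres in basal-type mammary cells, so its failure only shows that this region is required. Compare vector and wild type with control or stable TEAD1/3/4 shRNA, adding SRF shRNA if possible, and confirm that CYR61 and ANKRD1 fall. If YAP's gain over vector survives, spheres are a poor TEAD readout. Test active variants the same way.

Then move to pooled lentiviral transductions in 96-well plates with automated counting and same-plate controls. Much of your drift probably comes from dividing by a small, noisy vector count.

1. Use one backbone at an MOI around 0.3, select briefly, and assay about a week after infection. Check YAP by western, since expression differences can masquerade as variant effects.
2. Fix passage range, harvest confluence (about 60 to 70%) and supplement lots.
3. Strain to single cells and seed six ultra-low attachment wells per construct, starting with a pilot of 250 to 1,000 cells per well. Add 0.5 to 1% methylcellulose to limit aggregation, and fill edge wells with PBS.
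4. Image whole wells at day seven and count in Fiji with a fixed cutoff, such as 50 µm, checked once against manual counts.
5. Set vector to 0% and wild type to 100%, keep S94A on every plate, and run three independent infections.

If twelve is still too many, prioritise with a two-day 8xGTIIC luciferase assay, but keep some reporter-negative variants, as these could reveal TEAD-independent activity.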